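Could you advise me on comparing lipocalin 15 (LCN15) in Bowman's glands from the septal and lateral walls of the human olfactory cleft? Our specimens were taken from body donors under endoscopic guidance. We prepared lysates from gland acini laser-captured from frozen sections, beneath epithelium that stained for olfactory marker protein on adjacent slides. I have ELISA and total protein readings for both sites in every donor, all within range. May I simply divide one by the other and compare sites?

A value for LCN15 per unit protein reflects everything that entered the tube. The glands contribute the LCN15, while any material collected adds to the protein. This causes trouble when mucus is sponged from the cleft of a living person. Even with endoscopic placement, much of it is probably respiratory, so a small head-down saline lavage is preferable there.

Your material was cut directly from glands beneath confirmed olfactory epithelium. Its origin is established by histology, and respiratory mucus has had no real opportunity to swamp it. Go ahead as you proposed.

Correct each reading for its assay dilution, then divide LCN15 in ng/mL by total protein in µg/mL to obtain ng/µg. Average technical replicates so that every donor contributes one value per site. Take the septal-to-lateral ratio within each donor, analyze the logarithms of those ratios, and report the geometric mean with its confidence interval. Pairing also holds donor age constant across the comparison. Describe the outcome as the LCN15 content of gland tissue, since that is what your lysates measure.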